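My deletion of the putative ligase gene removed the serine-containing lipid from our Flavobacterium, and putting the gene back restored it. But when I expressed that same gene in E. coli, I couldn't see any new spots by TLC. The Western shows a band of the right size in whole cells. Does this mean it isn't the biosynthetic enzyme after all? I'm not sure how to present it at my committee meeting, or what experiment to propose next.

No, it could well still be the enzyme. Deletion and complementation are strong evidence, and E. coli may simply be unable to support the reaction. I'd consider these explanations, likeliest first.

1. A substrate or partner is missing. E. coli lacks iso-branched fatty acids, and the Flavobacterium serine lipid flavolipin contains glycine as well, so your enzyme may need a glycine lipid precursor. Coexpress the upstream acyltransferases, or supply lipids from your mutant. Also check whether it's a GH3-like adenylating enzyme. These can work in supplemented lysate yet make nothing detectable in cells, possibly because free fatty acid is scarce.

2. TLC missed the product. It could be scarce or hidden under a phospholipid, and N-acylated serine won't stain with ninhydrin. Compare acidified extracts with an empty-vector control by LC-MS, allowing for E. coli chain lengths.

3. The protein is misfolded, which a whole-cell Western won't reveal. Blot soluble, membrane and inclusion body fractions, and try 0.1 mM IPTG at 18°C.

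I'd first run LC-MS on your wild type and mutant, since an accumulating precursor would point to the substrate. Then propose incubating the E. coli lysate with mutant lipid extract, labelled serine, ATP and magnesium, against an empty-vector lysate. In parallel, replace the extract with free fatty acid dispersed in Triton X-100. Try palmitate and a 3-hydroxy acid separately, since the hydroxy acid can give a much weaker signal. If these fail, add mutant lysate to supply missing partners.

Tell the committee: "The gene is required for serine lipid synthesis in Flavobacterium. Expression alone in E. coli gave no product detectable by TLC, so I am now testing what else it needs."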